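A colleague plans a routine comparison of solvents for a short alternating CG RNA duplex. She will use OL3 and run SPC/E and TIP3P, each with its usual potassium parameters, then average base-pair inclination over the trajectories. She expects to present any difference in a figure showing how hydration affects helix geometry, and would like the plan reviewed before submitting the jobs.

She should also run each water with the other's potassium parameters, holding box size and ion numbers constant in all four systems. Much of this duplex's higher inclination in SPC/E comes from the accompanying ions, so her figure would mislabel an ion effect as hydration. The ion contribution is the change on going from TIP3P's ions to SPC/E's, averaged over both waters. The water contribution is the original SPC/E-minus-TIP3P gap less that amount. She should submit all four systems and plot the two contributions separately.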